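An oddly coloured shape keeps appearing at one spot on a screen, and viewers learn to ignore it. Easily distracted people have more to suppress, so they earn higher learning scores without necessarily learning better.

Listeners judging whether a tone rises or falls are swayed by its overall height. A steep fall that starts high gets called rising. In both tasks, something besides the intended property raises the score.

**Exercise**

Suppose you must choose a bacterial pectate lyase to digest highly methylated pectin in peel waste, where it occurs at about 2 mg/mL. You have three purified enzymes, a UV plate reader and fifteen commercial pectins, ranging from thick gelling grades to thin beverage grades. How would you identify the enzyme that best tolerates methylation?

**Solution**

These products differ in more than one way, and a rate may reflect any of the differences. Rate corresponds to the learning score, and chain length, hinted at by thickness, to distractibility or pitch height. Some bacterial lyases appear faster on shorter pectins, so a fragmented, highly methylated product could make you pick the wrong enzyme.

Size can outweigh methylation as a predictor, so measure both, using size-exclusion chromatography and methanol released per galacturonic acid. For each enzyme, regress rate on size, methylation and methylation squared, omitting each pectin in turn. Because methylation often alters Km more than Vmax, preferences may change with concentration. Confirm your choice on size-matched pectins from 0.01 mg/mL up to the working 2 mg/mL.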